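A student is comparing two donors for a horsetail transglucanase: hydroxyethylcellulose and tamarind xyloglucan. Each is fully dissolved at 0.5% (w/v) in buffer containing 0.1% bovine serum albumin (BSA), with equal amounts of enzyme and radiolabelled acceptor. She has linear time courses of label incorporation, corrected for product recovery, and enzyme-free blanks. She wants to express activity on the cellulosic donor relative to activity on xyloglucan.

Divide the blank-corrected slopes directly. Incorporated label equals background plus E × k × t, where E is available enzyme, k is its rate on that donor and t is time. The slope ratio is therefore (E₁k₁)/(E₂k₂).

Insoluble cellulose probably traps enzyme on its fibres, shrinking E₁ alone, which calls for titrating BSA into the percent range and measuring retention. Here both donors are dissolved, so E₁ equals E₂ and cancels, leaving k₁/k₂. Keep the 0.1% BSA and report this ratio as relative activity under these conditions.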